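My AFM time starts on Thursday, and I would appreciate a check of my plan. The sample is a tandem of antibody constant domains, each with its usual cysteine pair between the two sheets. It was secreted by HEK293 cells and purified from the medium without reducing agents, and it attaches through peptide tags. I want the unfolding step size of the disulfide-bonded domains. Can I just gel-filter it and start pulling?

Each step arises when a domain unfolds and releases the residues lying outside its disulfide loop. Getting that loop closed is troublesome when a domain has folded with its core cysteines reduced, as often happens in bacterial cytoplasm, and it can then take copper with peroxide. Your protein was secreted, so its bonds formed during folding in the endoplasmic reticulum, and nothing since has reduced them.

Go ahead with gel filtration and pulling. Histogram the steps, expecting a contour gain about 0.4 nm smaller per enclosed residue than an unbonded domain would give.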